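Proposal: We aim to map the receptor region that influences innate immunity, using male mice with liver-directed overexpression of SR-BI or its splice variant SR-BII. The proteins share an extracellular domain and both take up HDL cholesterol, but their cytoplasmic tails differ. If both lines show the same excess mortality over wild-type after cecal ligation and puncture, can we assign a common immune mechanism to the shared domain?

Review: Both constructs alter traffic in a nutrient that other organs require. Remote tissues may be deprived to different degrees, so equal death rates can conceal unequal causes. Since the adrenal relies on HDL cholesterol, you risk assigning an immune function to a domain when one line is dying partly of hormone deficiency.

Liver-directed SR-BI can almost eliminate resting adrenal lipid and restrict septic corticosterone despite minimal adrenal expression, probably through diversion. On limited evidence, SR-BII mice can be just as vulnerable with only partial lipid loss, and no clear hormone deficit or benefit from steroids. Matching curves would therefore not establish one mechanism.

Measure adrenal lipid and 24-hour corticosterone separately in each line, and expand the survival study to six arms, giving all three genotypes steroid or vehicle. Administer 1.6 mg/kg 6α-methylprednisolone with 40 µg/kg fludrocortisone acetate subcutaneously on completing surgery, and half doses on the following four days. Treated wild-types may do worse, which makes them a misleading yardstick, so assess each line's rescue against its own vehicle arm.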